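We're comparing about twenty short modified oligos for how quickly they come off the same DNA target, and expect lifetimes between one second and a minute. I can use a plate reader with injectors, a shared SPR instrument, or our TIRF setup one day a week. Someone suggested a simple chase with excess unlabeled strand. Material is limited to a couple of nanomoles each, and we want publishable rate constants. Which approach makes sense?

I'd use SPR with the biotinylated DNA target immobilized. Your oligos need no labels, one surface can serve all twenty, and a nanomole makes a milliliter at 1 µM, usually enough for a series with repeats.

1. Capture a low density of target on a streptavidin chip, aiming for a maximum response of 10 to 30 RU, and use an unrelated strand as the reference.
2. Pilot your likely fastest and slowest oligos at 25 °C, 50 to 100 µL/min and at least 10 Hz. One-second lifetimes approach the limit of many instruments.
3. Inject five concentrations spanning roughly 0.1 to 10 times Kd, with buffer blanks, and follow dissociation for five lifetimes. Regeneration should be unnecessary.
4. Fit globally to a 1:1 model and report three independent runs. Agreement at two target densities and flow rates argues against rebinding and transport artifacts.

Include an unmodified oligo periodically to track surface drift.

The chase is a good cross-check for lifetimes above about ten seconds, but plate mixing obscures the fastest decays, and you need a fluorescence change, such as a labeled target quenched by the chase strand. A few hundred nanomolar of chase strand may also displace a short bound oligo, even without a toehold, inflating the off-rate. This depends on the duplex and buffer, so check several chase concentrations, all high enough to prevent rebinding, and extrapolate to zero if the rate keeps rising.

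Save TIRF for the few that are too fast for SPR or look biphasic, since it generally requires labeling each one.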